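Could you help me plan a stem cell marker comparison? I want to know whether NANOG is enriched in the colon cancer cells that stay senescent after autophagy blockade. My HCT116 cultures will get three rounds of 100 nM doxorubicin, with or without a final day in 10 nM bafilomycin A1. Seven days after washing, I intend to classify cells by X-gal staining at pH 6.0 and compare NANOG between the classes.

Check your classes before comparing NANOG. That bafilomycin exposure nearly abolishes staining a week later while enlarged, polyploid, p21-rich cells remain, so your negative class could include arrested cells.

At washout and day seven, compare both arms for staining, cell number, size, EdU uptake and propidium iodide DNA content. If large, EdU-negative cells persist and lose their color only after bafilomycin, stop requiring blue. Instead, try comparing NANOG in enlarged, p21-positive, EdU-negative cells against the rest, with cutoffs from untreated cultures, and describe that grouping as unvalidated.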